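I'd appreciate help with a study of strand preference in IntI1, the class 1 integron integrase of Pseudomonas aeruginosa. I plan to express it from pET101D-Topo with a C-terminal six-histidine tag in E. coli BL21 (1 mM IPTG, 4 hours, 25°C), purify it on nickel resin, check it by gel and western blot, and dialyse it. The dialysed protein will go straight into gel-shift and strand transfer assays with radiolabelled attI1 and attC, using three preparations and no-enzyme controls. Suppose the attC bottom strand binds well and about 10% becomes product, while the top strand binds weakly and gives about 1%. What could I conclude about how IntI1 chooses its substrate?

My first thought is the tag. Tyrosine recombinases carry their catalytic tyrosine near the C-terminus and use that region for contacts between subunits, so six extra histidines could lower activity. But the same tagged protein meets both strands, and a general loss of activity would reduce both yields. To mislead, the tag would have to create a tenfold bias in product and a matching bias in binding. I think that unlikely, especially since native IntI1 is known to favour the bottom strand in cells. The tag mainly limits how much I would read into the absolute yield of 10%.

Next I wonder about E. coli proteins surviving a single nickel step, since the no-enzyme controls lack those too. A contaminant could shift or degrade single-stranded DNA. However, it would have to join one particular attC strand to attI1, or destroy most of the other strand, in all three preparations. The first is implausible, and the second would show as loss of intact probe. Unequal labelling doesn't explain the result either, because each yield is a fraction of that strand's own signal.

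I also ask whether the two assays reveal separate levels of selection. They needn't, because weak binding alone could account for the top strand's low yield. Showing an additional preference at the chemical step would take rates measured at comparable occupancy.

I would conclude that IntI1 distinguishes the two attC strands and prefers the bottom one, giving about ten times more product under these conditions, with selection occurring at least partly at binding and without added accessory factors. This fits the established picture in which the bottom strand folds into a hairpin whose extrahelical bases position the integrase. Your comparison supports that picture, although attributing the preference to particular structural features would require attC variants that alter them.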